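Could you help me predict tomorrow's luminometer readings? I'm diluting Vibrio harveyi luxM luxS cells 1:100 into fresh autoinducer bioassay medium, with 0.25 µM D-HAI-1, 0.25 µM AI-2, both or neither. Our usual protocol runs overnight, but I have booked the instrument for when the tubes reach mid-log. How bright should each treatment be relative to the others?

Expect HAI-1 alone to be nearly dark, around a thousandth of AI-2 alone, although adding it to AI-2 may double the light. Empty receptors keep the shared relay phosphorylated, so predict from all the signals present when you read. Your strain still makes CAI-1, which should be scarce at mid-log but may assist HAI-1 overnight.

Findings differ between labs, and CAI-1's role is unconfirmed. Check by reading all four treatments at mid-log and again the next morning, comparing blank-corrected light per unit of optical density.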